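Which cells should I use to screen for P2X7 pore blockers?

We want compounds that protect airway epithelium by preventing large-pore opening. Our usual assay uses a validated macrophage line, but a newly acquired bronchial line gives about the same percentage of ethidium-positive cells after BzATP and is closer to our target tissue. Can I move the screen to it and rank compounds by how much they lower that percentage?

The usual practice is to accept a line because its ethidium count matches a control, but that can select cells with no detectable large pore. Ethidium is small enough to enter through more restricted pathways, so you could rank the whole library against the wrong process. Qualify the bronchial line with a larger dye first.

Lay out both lines with separate wells for TO-PRO-3 and ethidium bromide, whose salts are 671 and 394 Da. Treat each set with vehicle, BzATP, or BzATP plus a selective P2X7 antagonist. Establish receptor activation through a calcium rise that the antagonist reduces and that requires calcium in the medium.

Acquire images a few seconds apart for at least 20 minutes in pH-controlled medium at 37°C. Use 633 nm excitation with detection near 661 nm for TO-PRO-3, and 543 nm with detection near 605 nm for ethidium. Discard shedding cells, since they can stain regardless. With a threshold for each dye of vehicle mean plus three standard deviations, calculate the positive fraction and time to first uptake. Your current endpoint would miss a bronchial lag. Score blebbing too, followed by caspase-3 and viability at roughly 20 hours, which also tells you whether there is injury to prevent.

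Move the screen if both dyes enter and the antagonist inhibits both. Ethidium alone is then a reasonable screening readout. If neither line takes up TO-PRO-3, troubleshoot the assay. If only the macrophages do, stimulate longer or harder to test for slow entry. Continued exclusion means the bronchial cells show ethidium permeability without a detectable large pore under those conditions, and the screen should stay in macrophages.

Before abandoning the line, retest differentiated cultures and check for shortened receptors with splice-junction PCR and an antibody independent of the C-terminus. Support for that explanation is thin and correlational. The assay also cannot identify ethidium's route or give an exact pore size, as the dyes differ in charge.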